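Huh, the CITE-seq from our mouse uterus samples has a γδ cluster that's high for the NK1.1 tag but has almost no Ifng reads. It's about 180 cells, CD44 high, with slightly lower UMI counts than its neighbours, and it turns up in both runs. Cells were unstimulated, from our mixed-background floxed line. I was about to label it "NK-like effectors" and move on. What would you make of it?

I'd hold off on that label. Sparse Ifng is normal without stimulation, but CD44-high uterine γδ cells are mostly IL-17-type Vγ6 cells, and NK1.1 doesn't rule those out. It favours IFNγ types in C57BL/6J but IL-17 types in FVB/n lung and lymph nodes. Uterus is less certain, but check your line for FVB ancestry.

- Compare Cd27, Tbx21, Nkg7, Ccl5 and Il2rb with Rorc, Maf, Il23r and Blk, pooling counts across the cluster.
- Check the tag against Klrb1c and on NK cells, per mouse if possible. PK136 misses the 129 and BALB/c alleles, so some of your mice may have no true signal.
- Look at isotype tags, unrelated tags and mitochondrial reads. Damaged, sticky cells could explain the lower UMIs in both runs.

If the tag is specific and the first gene set dominates, call them "NK1.1+ type 1 γδ". If the second dominates, they're "IL-17-type γδ", even with real NK1.1. Otherwise, label by RNA, or drop them if they're damaged.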